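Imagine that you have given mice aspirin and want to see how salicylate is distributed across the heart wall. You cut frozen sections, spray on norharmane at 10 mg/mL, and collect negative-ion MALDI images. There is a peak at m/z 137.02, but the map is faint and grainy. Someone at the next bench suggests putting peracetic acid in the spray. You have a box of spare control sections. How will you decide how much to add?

Most of us would cover plenty of ground, perhaps with 1, 10 and 100 mM. But the first does almost nothing, and the second already suppresses the signal. You would put the bottle away without learning that about 5 mM might have doubled it.

Why so sharp a turn? Part of the answer is probably physical. Near the right amount, the matrix dries as tiny, similar crystals. Add more, and you get big, patchy ones.

So take small steps. Make up 2, 3.5, 5 and 7 mM, plus a batch with none. For each, put three matching drops of 1 mM salicylate on control heart, let them dry, and spray. Divide the average intensity by the average without additive. Then go to the polarizing microscope and look at the crystals on the muscle itself. You want a fine, regular layer and an improvement bigger than the disagreement among your drops. If two qualify equally, use the weaker.

Treat five as a starting estimate. Its support is slim, which is why you test its neighbors.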